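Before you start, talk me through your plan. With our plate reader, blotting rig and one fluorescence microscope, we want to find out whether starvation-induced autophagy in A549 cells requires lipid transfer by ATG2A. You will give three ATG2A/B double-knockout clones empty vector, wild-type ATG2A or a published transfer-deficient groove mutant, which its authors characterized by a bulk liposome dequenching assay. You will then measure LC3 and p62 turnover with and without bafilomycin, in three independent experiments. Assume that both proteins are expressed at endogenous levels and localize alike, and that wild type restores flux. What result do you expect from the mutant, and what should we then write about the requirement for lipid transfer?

I would starve the three reconstituted clones in parallel and compare how much LC3-II and p62 each accumulates with bafilomycin. That difference matters because ATG2-deficient cells still lipidate LC3 on stalled membranes, so a strong band alone does not mean flux. Bafilomycin also disturbs lysosomal signaling, and starvation changes p62 synthesis, but every line receives the same treatments and the two markers check each other. Wild-type rescue across three clones disposes of clonal artifacts, and matched expression and localization argue against instability or mistargeting.

The less certain reagent is the mutant. Dequenching follows lipids carrying bulky fluorophores between artificial membranes, and the signal depends on membrane binding and tethering as well as passage along the groove. A low signal therefore need not mean that natural lipids cannot move in a cell, where partners hold ATG2A in place. If the mutant rescued, residual transfer would be a live explanation, and you could not call transfer dispensable. However, building an autophagosome takes millions of lipids within minutes, so a substantial defect should show, and my recollection is that such mutants fail to rescue.

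That failure would have its own ambiguity. Groove mutants typically replace several hydrophobic residues with charged ones, which can distort the rod, weaken tethering or alter coupling to ATG9A. Normal puncta show that the protein arrives, but your microscope cannot establish that both ends engage their membranes properly. Neither a bulk dequenching result nor your flux blots separate those defects from blocked transfer, and more replicates would not help.

I expect the mutant to resemble empty vector, and I would run the experiment as planned. The real risk is attributing its failure solely to transfer, so I would write: "Starvation-induced autophagic flux in A549 cells lacking ATG2A/B is restored by wild-type ATG2A but not by a groove mutant impaired in lipid transfer in vitro. This supports a requirement for lipid transfer, although other effects of the substitutions are not excluded."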